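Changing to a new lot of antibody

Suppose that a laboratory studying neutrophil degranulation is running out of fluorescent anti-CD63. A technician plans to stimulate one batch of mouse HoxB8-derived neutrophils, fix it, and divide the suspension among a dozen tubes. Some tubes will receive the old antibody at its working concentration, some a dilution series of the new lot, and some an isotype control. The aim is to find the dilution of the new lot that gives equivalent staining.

CD63 fluorescence arises when antibody binds protein exposed on the cell. Interpreting it as secretion requires each condition's resting baseline and released myeloperoxidase from the same wells, because several signaling knockouts lower resting CD63, and staining can remain when bacterial YopH blocks myeloperoxidase release (a contrast limited by separate assays at differing doses).

Here, every tube contains the same fixed suspension, so differences reflect the staining alone. Compare median intensities in the ordinary way, and choose the dilution that matches the old lot without raising background.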